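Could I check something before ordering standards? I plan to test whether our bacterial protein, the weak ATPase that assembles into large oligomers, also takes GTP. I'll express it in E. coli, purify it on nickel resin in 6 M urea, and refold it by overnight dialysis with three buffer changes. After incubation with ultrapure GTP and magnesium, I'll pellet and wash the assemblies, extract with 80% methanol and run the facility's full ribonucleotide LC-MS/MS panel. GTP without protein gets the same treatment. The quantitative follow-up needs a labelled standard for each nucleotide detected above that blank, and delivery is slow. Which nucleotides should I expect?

What becomes of the added GTP? If the protein hydrolyses it, I expect GDP in the pellet. Some intact GTP may stay bound or trapped. The blank has no pellet, so even simple carryover could exceed it. GMP would need a second cleavage or a contaminating enzyme, so I expect little.

Is that the only source of nucleotide? Ultrapure GTP should bring almost no adenine nucleotides. But the protein was made in E. coli, surrounded by millimolar ATP. An ATPase can leave the cell loaded with ATP or ADP.

Would urea remove that load? For a small, fully unfolded protein, it should. But large oligomers can keep some structure in 6 M urea, and nothing here shows complete unfolding. A nucleotide buried between subunits could travel through the nickel column with them.

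What about three buffer changes? Dialysis removes only free nucleotide. As the urea falls, the assemblies can close around whatever remains. A weak ATPase also has all night to turn retained ATP into ADP. Added GTP may not displace it from slowly exchanging sites.

What do the last steps select for? Pelleting and washing enrich tightly bound material. Methanol releases it, and a sensitive panel can detect even low occupancy. The protein-free blank cannot subtract anything the protein brought along.

So I expect GDP if GTP is a substrate, some residual GTP, and quite plausibly ADP from the host, perhaps with a little ATP. I cannot be sure that ADP survives purification, but the risk is large enough to plan for. I would order labelled GDP, GTP, ADP and ATP together. I would also extract the same protein batch without added GTP, to show which nucleotides were already there.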